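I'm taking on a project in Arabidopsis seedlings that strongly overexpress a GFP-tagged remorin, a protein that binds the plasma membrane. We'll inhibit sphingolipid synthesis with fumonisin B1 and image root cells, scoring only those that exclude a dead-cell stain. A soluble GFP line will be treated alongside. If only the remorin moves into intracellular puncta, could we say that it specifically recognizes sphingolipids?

Dead cells would be most people's first concern, but the stain removes them from the count. I'm more struck that the control lacks the test protein's whole delivery process. Delivery can create a pattern regardless of what is delivered. Concentrated solutions fed into a shallow well to make a surfactant stir up vortices even when no surfactant forms, possibly through buoyancy.

Here, heavy traffic to the membrane might yield puncta with any cargo, and I'd mistake that for lipid recognition. Yeast with disrupted sphingolipid synthesis behave this way: harmless GFP becomes punctate, and sometimes toxic, once anchored to the plasma membrane, while soluble GFP doesn't. For roots that's only a suspicion, but it leaves the conclusion open.

To check, I'll add a line with lipid-anchored GFP under the same promoter, confirming plasma membrane localization, similar abundance and healthy untreated roots. It will get identical drug treatment. If it forms puncta as readily, I'll report a general problem with membrane-targeted proteins. Only a stronger remorin response would justify pursuing specificity.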